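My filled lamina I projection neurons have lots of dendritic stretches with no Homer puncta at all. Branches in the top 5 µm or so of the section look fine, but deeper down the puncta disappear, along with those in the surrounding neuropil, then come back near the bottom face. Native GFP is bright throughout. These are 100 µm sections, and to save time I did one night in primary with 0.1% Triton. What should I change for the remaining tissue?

This is almost certainly poor antibody penetration. Homer disappears from the neuropil too and returns at the bottom face, which rules out both real gaps in synapses and simple loss of light with depth. Native GFP needs no antibody, so it stays bright.

For the remaining sections, I'd make these changes together:

- Treat with 50% ethanol for 30 minutes, then rinse well, to improve penetration. This can dim native GFP, so include an anti-GFP antibody.
- Use 0.3% Triton in the blocking and antibody solutions.
- Give the primaries three to five days at 4°C, free-floating with gentle agitation. Allow about 500 µl for a few sections, with 0.02% azide to prevent growth.
- Extend the secondaries to one or two days, since they have just as far to travel, and wash for at least three 30-minute changes after each antibody step.

Try two or three spare sections before committing your best cells. Take a full-depth stack and view it in xz, or count neuropil puncta every 10 µm. You want similar density in the middle and near the faces. A steady dimming from top to bottom is optical, whereas a central dip means penetration is still limiting.

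If the dip persists, double the Homer antibody concentration and refresh it halfway through, as abundant antigen near the surfaces can soak it up. For heavily fixed tissue, try retrieval in 10 mM citrate, pH 6, at 80°C for 30 minutes, again with anti-GFP.

Any uncut tissue would be easier at 50 to 60 µm, ideally horizontal to keep lamina I arbors in plane, though you may need to follow some dendrites across sections.

The sections you've already stained can often be unmounted, washed and restained. Failing that, count only within the outer zone where neuropil Homer is uniform, and divide by the dendritic length in that zone, treating the deeper stretches as missing data.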